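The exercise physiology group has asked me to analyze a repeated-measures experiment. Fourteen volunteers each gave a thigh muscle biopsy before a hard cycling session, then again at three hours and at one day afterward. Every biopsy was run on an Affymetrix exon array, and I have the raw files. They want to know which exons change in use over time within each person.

Using people as their own controls won't cancel a mismatch between summaries. IterPLIER gene values tend to swing further than PLIER exon values, so that pairing would show exons dropping out as a gene surges and returning as it subsides. Suppressed genes would show false inclusion. I'll use RMA for exons and genes alike, take log2 exon minus log2 gene in each biopsy, and test the change from each volunteer's baseline. At both later times, I'll check that this splicing index has almost no correlation with the gene's own change.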